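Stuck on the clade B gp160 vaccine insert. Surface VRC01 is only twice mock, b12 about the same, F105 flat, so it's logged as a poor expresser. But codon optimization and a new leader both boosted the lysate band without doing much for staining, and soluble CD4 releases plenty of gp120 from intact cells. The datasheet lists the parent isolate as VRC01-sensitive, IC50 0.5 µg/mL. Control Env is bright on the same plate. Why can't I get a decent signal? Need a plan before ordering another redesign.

Hold the redesign. VRC01, b12 and F105 all target the CD4 binding site, so my first suspicion is poor recognition. A well-expressed, cleaved Env can barely stain there, even with an antibody that neutralizes it at 0.5 µg/mL. Flat F105 is normal for a closed trimer, and many isolates resist b12. If that gp120 release depends on soluble CD4, at least some cleaved Env is reaching the surface.

Stain with 2G12 and PGT121 for expression, plus PGT151, PGT145, CD4-Ig and an anti-gp41 antibody, and titrate VRC01 to 50 µg/mL. Good expression, with strong PGT151 and weak F105 relative to it, means keep the insert and change the probe. Confirm cleavage by blotting surface Env beside a cleavage-site mutant.

Align the actual insert against the tested isolate for stray mutations, especially loop D, the CD4 binding loop and V5. Look for the N197 glycan too, which can shield the site. If it's there and you need better VRC01 binding, try N197D. It may not work in your isolate, and check that PGT145 or PGT151 binding holds and 17b stays low.

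Next is spontaneous shedding. Repeat the release with and without soluble CD4 on freshly washed cells. Similar release in both, with strong gp41 staining but weak 2G12 and PGT121, would justify an SOS disulfide. Stain cold and unfixed, without trypsin.

Finally, full-length gp160 is rapidly endocytosed, so it can release plenty over time while little sits on the surface. Check whether your bright control has a truncated tail. If every probe is dim, confirm by surface biotinylation, then try Y712A or a tail truncation and recheck antigenicity. More codon or leader work is unlikely to help with any of these.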